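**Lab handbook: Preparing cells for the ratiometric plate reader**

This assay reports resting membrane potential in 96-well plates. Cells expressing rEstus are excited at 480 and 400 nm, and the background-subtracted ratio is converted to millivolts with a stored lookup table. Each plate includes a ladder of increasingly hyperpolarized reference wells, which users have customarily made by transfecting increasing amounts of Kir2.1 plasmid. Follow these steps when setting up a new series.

1. Build the ladder with Kir2.2 as your first candidate. Kir2.1 weakens rEstus, moves its midpoint positive and distorts its ratio independently of conduction, so every DNA dose could need a different table.
2. Titrate DNA against electrode-measured resting potential, because low interference does not guarantee hyperpolarization.
3. Measure ratios under clamp from −120 to +80 mV, with and without the highest channel dose. Share one table only if the curves agree.
4. If Kir2.1 must stay, calibrate each dose separately, since well averages cannot separate altered voltage from an altered sensor.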